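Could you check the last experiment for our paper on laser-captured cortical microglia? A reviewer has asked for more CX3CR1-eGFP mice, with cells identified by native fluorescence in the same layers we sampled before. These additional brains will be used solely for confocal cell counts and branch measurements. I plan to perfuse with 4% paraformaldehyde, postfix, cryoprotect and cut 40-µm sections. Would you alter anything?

Fixation is a drawback when fluorescent cells are going to be captured for sequencing, because crosslinking reduces the yield and quality of their RNA. In that case, perfusing with sucrose and soaking the unfixed brain in sucrose overnight keeps eGFP usable without the damage. Your extra brains are only for imaging, so no RNA is at stake. Paraformaldehyde retains soluble eGFP and preserves the fine branches you need to trace. Carry on as planned, using the same fixation time and confocal settings for every animal.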